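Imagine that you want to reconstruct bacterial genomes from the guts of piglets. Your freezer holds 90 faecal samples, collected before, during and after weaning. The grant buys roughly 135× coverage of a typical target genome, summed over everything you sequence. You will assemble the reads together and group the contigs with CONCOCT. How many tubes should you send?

Sending all ninety leaves 1.5× apiece. Near zero, CONCOCT's log coverages are distorted by chance and pseudocounts, so contigs land in the wrong genomes. Send about fifteen, spanning the weaning stages, at 9× each, and preserve one coverage column per sample. If you need every piglet, change the binner too. A multinomial mixture, such as MetaGen, works on raw read counts and gains from extra samples. Findings on this trade-off vary, so before ordering, simulate both designs at your budget and see which recovers the known genomes.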